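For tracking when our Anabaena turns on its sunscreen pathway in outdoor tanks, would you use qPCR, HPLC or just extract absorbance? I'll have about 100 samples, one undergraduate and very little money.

I'd use extract absorbance, which is cheap and easily handles 100 samples.

Collect equal volumes on glass fibre filters, extract overnight in methanol at 4 °C in the dark, spin and scan from 300 to 750 nm in a UV-transparent cuvette. Mycosporine-like amino acids, the usual Anabaena sunscreens, peak near 334 nm. Divide by chlorophyll absorbance at 665 nm, and record biomass too, since sunlight changes chlorophyll content. If your strain makes scytonemin, use acetone and read at 384 nm, correcting for other pigments.

Sample at the same time each day, include a UV-screened control and freeze spare pellets at −80 °C. HPLC is worthwhile on about six samples to check the peak's identity. Choose qPCR only if you need onset within hours, since transcription precedes accumulation.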